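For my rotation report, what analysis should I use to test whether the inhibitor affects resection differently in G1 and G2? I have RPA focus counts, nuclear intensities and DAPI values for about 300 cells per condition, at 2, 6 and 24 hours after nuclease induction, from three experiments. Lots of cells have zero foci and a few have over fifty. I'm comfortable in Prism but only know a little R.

I'd summarise each experiment separately and run a repeated-measures two-way ANOVA in Prism on the inhibitor's effect. Your n is three experiments, since treating hundreds of cells as independent replicates would exaggerate significance.

First, gate G1 and G2 from each sample's integrated DAPI histogram, using narrow windows around the 2N and 4N peaks. Calculate mean foci per cell for every phase, treatment and time. Keep the zeros and high counts unless the images show artefacts. Means behave reasonably well even with skewed counts, whereas your medians may just be zero.

For each experiment, phase and time, calculate log2(inhibitor mean/vehicle mean). Enter these in a Grouped table with times as rows, G1 and G2 as columns, and experiments as subcolumns, matching both factors. The phase effect tests whether the inhibitor's proportional effect differs between G1 and G2, and the phase by time interaction tests whether that difference changes over time. Use Šídák's correction for comparisons at each time. Significance in G2 but not G1 doesn't itself demonstrate a difference.

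If G1 means are near zero, ratios become unstable, so analyse inhibitor minus vehicle instead, noting that G1 has little signal to lose. As checks, repeat the analysis with nuclear RPA intensity, which helps when foci merge, and plot the percentage of cells above a fixed threshold, such as five foci. A negative binomial mixed model using glmmTMB in R would be worth getting help with for a paper, but isn't necessary here.

In the report, show all three experiments as points and give effect sizes with 95% confidence intervals, because a nonsignificant result with three replicates is often inconclusive. Mention that DAPI gates admit some S-phase cells, and that by 24 hours cells may have changed phase or arrested, making the earlier times easier to interpret. If your nuclease cuts rDNA, as I-PpoI does, G1 cells can also be resecting by 6 hours, possibly because recutting makes breaks persist. Check your vehicle samples for that rise, and if it's there, interpret the later times separately from prompt resection at 2 hours.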